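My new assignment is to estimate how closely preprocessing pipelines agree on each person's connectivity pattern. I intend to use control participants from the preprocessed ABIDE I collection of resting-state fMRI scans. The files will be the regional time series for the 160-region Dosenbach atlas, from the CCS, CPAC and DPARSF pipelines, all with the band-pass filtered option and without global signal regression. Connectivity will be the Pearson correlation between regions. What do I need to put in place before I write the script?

A pipeline comparison goes wrong when files with the same label have had different filtering, because the filter's effect then gets credited to the pipeline. That does happen in ABIDE I. The NIAK pipeline's "filtered" regional series without global signal regression are not band-passed, and they are identical to its unfiltered ones. If NIAK were on my list, I would subtract the two variants, look at their spectra and move everyone to unfiltered series.

My list is CCS, CPAC and DPARSF, though, and their series under this option really are filtered. Whatever produced the NIAK fault, none of those files enters my analysis. I can take the labels as they stand and do the ordinary comparison.

1. I will keep the participants who have files from all three pipelines and apply one set of quality exclusions, so that every comparison involves the same people.
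2. I will use the same Dosenbach regions throughout, dropping a region from all three versions if it has no signal in one.
3. For each person and pipeline, I will correlate every pair of regions and convert the values with Fisher's transformation, z = arctanh(r).
4. I will take the entries above the diagonal of each matrix and correlate them between pipelines. That gives each person three agreement scores, one for each pair of pipelines.
5. Two patterns can correlate well while differing in overall strength, so I will also calculate the mean difference in z for each pair.
6. I will summarize both measures across people, with confidence intervals from resampling whole participants within scanning sites.

When I interpret any disagreement, I can turn directly to the other ways these pipelines differ, such as nuisance regression and registration. I'll download the three filtered sets and write the script as planned.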